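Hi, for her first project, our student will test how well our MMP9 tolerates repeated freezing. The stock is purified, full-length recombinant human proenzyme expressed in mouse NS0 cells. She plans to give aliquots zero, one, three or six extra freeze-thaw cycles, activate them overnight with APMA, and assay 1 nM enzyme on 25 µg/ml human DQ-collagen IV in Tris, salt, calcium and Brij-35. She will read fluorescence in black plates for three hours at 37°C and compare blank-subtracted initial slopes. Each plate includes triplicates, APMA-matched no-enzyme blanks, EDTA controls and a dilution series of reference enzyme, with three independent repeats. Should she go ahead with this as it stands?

I can read a lower slope as freezing damage only if the proenzyme activates, the substrate gives a measurable rate, and that rate follows the amount of working enzyme. The substrate looks like the weakest point. MMP9 cuts gelatin much more readily than intact collagen IV, so 1 nM enzyme might give very little signal. Alternatively, it might quickly exhaust a small, unfolded fraction of the substrate, so that healthy and half-dead aliquots reach the same plateau and both look fine.

However, DQ-collagen IV is an extracted, heavily labelled preparation that gelatinases do cleave, and she is comparing initial slopes from a kinetic read, which would expose an early plateau. The reference dilution series also tests exactly this concern. If halving the enzyme roughly halves the slope, she can see a loss of activity, and if the signal is too weak, she will know from the first plate.

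Could overnight APMA hide the damage? Long activation is normal for proMMP9, and I would not expect it to rescue aggregated or denatured protein. It would mask any premature activation caused by freezing, but her question is how much usable activity remains after activation. APMA's own effect on fluorescence is covered by the matched blanks, while EDTA checks that cleavage is metal dependent.

I also wonder about material carried over from the mammalian cells, since proMMP9 can bind TIMP-1. Any residual inhibitor would start at the same level in every aliquot of this purified stock, so it is an unlikely source of a trend with cycle number. Brij-35 limits adsorption at the low assay concentration, and three independent repeats should reveal a substantial loss, although they could miss one of a few percent.

I see little risk of a misleading result that her controls would not already reveal. She should go ahead as planned.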